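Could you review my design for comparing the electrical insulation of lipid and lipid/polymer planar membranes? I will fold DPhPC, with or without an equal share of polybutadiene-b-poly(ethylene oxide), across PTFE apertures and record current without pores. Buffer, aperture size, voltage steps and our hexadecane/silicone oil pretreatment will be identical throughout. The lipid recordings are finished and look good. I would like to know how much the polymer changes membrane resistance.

Add a second pretreatment, hexadecane alone, and base your main comparison on it. Holding the oil constant looks like a sound control, but it does not guarantee comparable seals. Oil stays behind as the rim supporting the membrane. DPhPC tolerates silicone there, whereas the hybrid reportedly leaks, so your design could mistake an oil incompatibility for poor insulation by the polymer.

1. Reserve silicone-free chambers and films for 4% v/v hexadecane in pentane, allowing about two minutes of evaporation.
2. Make several independent membranes for each of the four combinations of composition and oil. Refolding on an already treated aperture does not change its oil.
3. After five to ten minutes, verify thinning by capacitance and calculate G = [I(V) − I(0)]/V from steady currents. Resistance is 1/G, and a good seal generally exceeds 10 GΩ.
4. If only the hybrid with silicone oil conducts excessively, attribute the leak to that pairing.

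Neither the size nor the mechanism of this leak is established, and the report concerns a single short copolymer. Your four groups will show whether it applies to your material.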